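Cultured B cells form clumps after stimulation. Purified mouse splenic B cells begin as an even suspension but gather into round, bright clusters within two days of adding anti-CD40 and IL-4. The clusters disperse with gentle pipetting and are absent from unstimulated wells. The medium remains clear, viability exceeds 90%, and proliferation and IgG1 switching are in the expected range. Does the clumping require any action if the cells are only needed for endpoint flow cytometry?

No action is needed during culture. Round, bright clusters are the normal response to anti-CD40 and IL-4, which make B cells adhere to each other, largely through LFA-1 and ICAM-1. With good viability, proliferation and switching, they are simply a sign that the stimulation worked, so leave them undisturbed until harvest.

At the endpoint, pipette each well gently about ten times and rinse it with cold buffer to collect the remaining cells. Wash and stain in calcium- and magnesium-free PBS containing 2% serum and 2 mM EDTA, which discourages the clusters from reforming. If you are staining with annexin V, use its calcium-containing binding buffer without EDTA for that step. Make sure the cells are fully dispersed before any fixation, because fixed clumps will not come apart, and pass them through a 35 to 40 µm mesh just before acquisition.

Include a viability dye and gate singlets on forward scatter area against height, since doublets can inflate the IgG1-positive fraction and blur division peaks. Set the scatter and singlet gates using a stimulated sample. Activated B cells are considerably larger than resting ones, and a tight lymphocyte gate drawn on the unstimulated control would exclude many of the blasts you want to measure.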